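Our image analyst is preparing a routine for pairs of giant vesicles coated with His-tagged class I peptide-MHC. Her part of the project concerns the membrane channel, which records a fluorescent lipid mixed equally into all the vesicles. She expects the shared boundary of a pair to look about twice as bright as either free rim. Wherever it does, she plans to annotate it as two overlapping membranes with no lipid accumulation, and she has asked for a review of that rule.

The rule is correct. Contact brightness needs more thought when it comes from a protein and is being credited to a receptor, since refolded, labeled class I peptide-MHC can gather between Ni-NTA vesicles on its own. Her signal comes from the lipid, however, and a doubling is just what two equally stained bilayers should produce when they lie closer together than the microscope can resolve.

The arithmetic confirms it. If each free rim has a background-subtracted intensity L, the shared boundary contains L from one vesicle and L from the other. Dividing the contact by the sum of the free membranes gives 2L / (L + L) = 1, which means no enrichment. That holds whatever has brought the vesicles together, and her annotation makes no claim about protein binding.

She should measure unsaturated images in a plane through the contact, as she normally would, and sample the free rims away from the boundary. I approve the routine as written, with twofold lipid brightness recorded as overlap.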